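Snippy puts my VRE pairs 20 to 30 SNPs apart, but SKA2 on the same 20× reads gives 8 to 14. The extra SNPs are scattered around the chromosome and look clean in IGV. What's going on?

My best bet is that SKA2 is undercounting. By default it needs five good-quality copies of a k-mer, and a SNP must survive in both samples, so at 20× it can miss over half.

- Check the unshared k-mers in ska distance, and choose a cutoff by running ska cov on the reads. Then rebuild one pair with that --min-count (probably 3) and --qual-filter middle. If unshared k-mers fall and most of Snippy's SNPs appear, rerun everything that way, allowing for roughly a tenth still being missed. Shovill assemblies are a good alternative input.
- If the gap persists, Snippy may be mismapping repeats, which can look clean in IGV. Map both isolates to an assembly of one, mask mobile elements, and discard sites where that isolate disagrees with itself.

Recombination is unlikely because it usually clusters SNPs. These counts straddle commonly used VRE thresholds, so hold off on transmission calls, and top up unresolved pairs to 50×.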